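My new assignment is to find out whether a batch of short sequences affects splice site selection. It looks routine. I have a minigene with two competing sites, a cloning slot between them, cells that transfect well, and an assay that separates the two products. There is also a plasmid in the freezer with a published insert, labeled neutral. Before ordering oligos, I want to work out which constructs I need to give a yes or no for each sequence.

What does that label actually promise? Perhaps only that nobody found exonic enhancers or silencers. The insert could still carry an intronic motif that turns down the intron-proximal site, and then I'd answer "no" for every equally good suppressor. So my order needs about eight unrelated controls of matching length, checked across their junctions for conserved intronic elements too. I must also measure them side by side, because a sequence can act without a known motif. I'll document and remove those with both a motif and its predicted effect, then judge candidates against the remainder's mean and spread.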